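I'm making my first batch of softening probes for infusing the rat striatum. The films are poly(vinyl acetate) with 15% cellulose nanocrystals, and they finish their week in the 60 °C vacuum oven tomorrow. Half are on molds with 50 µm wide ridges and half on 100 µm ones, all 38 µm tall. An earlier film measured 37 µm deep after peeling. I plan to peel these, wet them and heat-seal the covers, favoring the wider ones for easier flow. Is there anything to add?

Your films are still on their molds, which is exactly where they need to stay for one more step. That 37 µm reading describes an open groove. Peeled now, soaked and sealed, it would probably finish at around 10–20 µm.

Tomorrow, sandwich each dry film and its mold between PTFE sheets and heat-press at 90 °C for an hour. Try spares first to find the gentlest pressure that carries the channels through bonding. Don't be put off if the profilometer reads a little shallower afterward. Give the covers the same treatment on their flat slabs.

Peel when cool. If a film is brittle, soften it with water droplets and redry it under vacuum at 60 °C for 30 minutes. After an overnight soak in deionized water at 20 °C, align and bond at 50 °C for 15 minutes. Cut a few open to measure their real height, and submerge the rest to confirm that injected air leaves only through the outlets.

Implant the 50 µm probes. Pressing won't reliably stop a softened 100 µm roof from sticking to the floor. Experience in animals is limited, so keep checking flow.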